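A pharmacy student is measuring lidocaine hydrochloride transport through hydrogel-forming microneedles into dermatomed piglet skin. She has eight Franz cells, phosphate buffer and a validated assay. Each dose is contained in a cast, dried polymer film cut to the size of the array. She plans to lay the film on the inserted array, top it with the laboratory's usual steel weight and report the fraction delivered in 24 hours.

**Question 1. When is a weight an unreliable way to hold such an array?**

It is unreliable when the reservoir is a liquid that must reach the backing through the restraint. A loose mesh weight can allow the needles to come out early. Because the hydrogel hardly swells in a vehicle like PEG 400, needles that lose contact with the skin's water deliver nothing. The remedy there is to clamp a rigid open grid into the cell over a thin spacer, and then fill the donor.

**Question 2. Does this student need to change her plan?**

She does not. Her reservoir is a dried film, which is a solid lying directly against the backing. The weight presses film and array together and holds both against the skin without blocking the drug's route. There is no donor liquid to let through, so the conventional arrangement is appropriate.

**Question 3. How should she carry out the measurement?**

1. She confirms from solubility that the buffer will provide sink conditions, then fills and warms the receivers.
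2. She supports the skin on dental wax and presses the array in for 30 seconds.
3. She places the film on the backing and the weight on the film.
4. She mounts the skin without the wax, clamps the cell, clears any bubbles beneath the skin and seals the donor.
5. She prepares control cells with film but no needles.
6. She samples early and at intervals up to 24 hours, replacing each withdrawal with fresh buffer.
7. She dismantles the cells, checks for swollen, embedded needles and stains the punctures with methylene blue.
8. She multiplies the final concentration by the receiver volume, adds the drug removed in earlier samples and divides by the dose in the film.

This gives the fraction delivered, which she reports beside the control value.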